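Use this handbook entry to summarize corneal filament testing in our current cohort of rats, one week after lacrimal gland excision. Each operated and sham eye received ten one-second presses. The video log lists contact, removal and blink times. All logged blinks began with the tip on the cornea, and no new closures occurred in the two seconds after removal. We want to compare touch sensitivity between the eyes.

1. Look at when the blinks began. Counting every blink misleads when eyes blink often on release, since this can disguise a reduced pressure response as hypersensitivity. Here all began during contact, so the ordinary count already measures the pressure response.
2. Calculate 100 × presses with a blink / valid presses for each eye. No rescoring is needed, because there are no release blinks to separate.
3. Compare operated and sham scores as pairs, because each rat supplies both. Read the difference as usual, as a change in response to touch.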